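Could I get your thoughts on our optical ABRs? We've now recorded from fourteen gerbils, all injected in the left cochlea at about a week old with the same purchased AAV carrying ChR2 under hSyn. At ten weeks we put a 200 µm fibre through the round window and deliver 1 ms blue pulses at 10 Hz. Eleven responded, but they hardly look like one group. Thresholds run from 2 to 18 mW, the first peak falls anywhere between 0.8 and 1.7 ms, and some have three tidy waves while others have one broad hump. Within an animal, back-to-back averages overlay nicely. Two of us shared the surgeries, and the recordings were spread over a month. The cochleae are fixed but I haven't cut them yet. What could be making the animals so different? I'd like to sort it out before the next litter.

My best bet is that the animals differ in how many spiral ganglion neurons express ChR2, and how strongly. Pup injections vary with leakage and pipette placement, even with one virus lot. Well-transduced ears should give low thresholds and early, distinct waves, while sparse expression gives a late, poorly synchronised hump. Your three nonresponders may be missed injections.

Fibre position comes next. Blue light is strongly scattered and absorbed by bone and blood, so a small change in angle can shift threshold considerably. Back-to-back averages only show that the fibre stayed put. Third is the state of the preparation, since cooling, deep anaesthesia or surgical damage can delay and smear the waves. Light output may also have drifted over the month. Finally, depending on capsid and dose, inner hair cells can express ChR2 despite hSyn, which may delay the first peak by adding a synapse.

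Before cutting, plot threshold and latency against surgeon, injection date, virus aliquot and recording date. Compare waveforms at similar multiples of threshold where you can, because a fixed power drives some ears much harder than others. Then decalcify and cut roughly 220 µm vibratome sections perpendicular to the modiolus. These show rows of hair cells with their neurons, whereas mid-modiolar cryosections catch only a few hair cells. Blind to the recordings, count total and ChR2-positive neurons and inner hair cells in each turn, including the nonresponders and right ears. If threshold tracks the density of positive neurons in the base, nearest your fibre, work on the injections. Neuron loss suggests injection damage or toxicity, while good expression in poor responders points to the recording. Check also whether late peaks go with labelled hair cells.

For the next litter, fix the injection age, site and volume, inject slowly from a fresh aliquot, and add a little Fast Green to reveal leaks. Measure power at the fibre tip each session, hold the animal at 37 °C, clear blood from the round window, and set the fibre's angle and depth with a manipulator. Record click ABRs before and after opening the cochlea to catch damage.

In the first few animals, withdraw and replace the fibre three times. If that alone reproduces much of your spread, placement is the problem, and you should adjust it for the largest response before each series.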